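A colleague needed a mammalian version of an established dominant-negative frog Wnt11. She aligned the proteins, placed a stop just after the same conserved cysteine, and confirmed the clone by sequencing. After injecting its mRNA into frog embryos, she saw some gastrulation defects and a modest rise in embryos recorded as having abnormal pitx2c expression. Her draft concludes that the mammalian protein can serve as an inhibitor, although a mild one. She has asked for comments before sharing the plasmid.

The clone is a reasonable candidate, but its mildness may come from where it ends. A native ending with the conserved cysteine does not guarantee potency. Moving the stop 12 residues earlier makes human WNT11 a better inhibitor and frog Wnt11b a worse one. My main request is therefore a comparison of endpoints.

1. Alongside the existing clone, build one about 12 residues shorter, plus other neighbors if affordable. Check that none gains a vector-encoded tail, because extra terminal residues can largely abolish activity.

2. Inject equal mRNA doses dorsally into siblings. Include the full-length ligand and the established frog inhibitor, and leave some embryos uninjected.

3. Run a western blot against an epitope common to the constructs being compared. Divide each band by its loading control, then by the corresponding full-length value. Poor accumulation would offer a plausible explanation for the mild effect.

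4. Replace "abnormal" with separate counts of left, right, bilateral and absent pitx2c. Too much active Wnt11 mainly gives bilateral expression, whereas inhibition increases the absent class. The pooled score hides this difference. Gastrulation defects and reduced β-catenin reporter activity cannot resolve it, since active and inhibitory forms cause both.

5. Select the construct that combines good abundance with a clear rise in absent expression. Check that it reduces nodal1 in the left-right organizer, using plasmid injection because later, lower expression helps preserve that tissue. Rescue with wild-type ligand would strengthen the case for specificity.

6. Size the final experiment from that construct's own pilot rates, since it may remain weaker than the frog reagent.

I would not simply swap in the shorter clone untested. The evidence for endpoint effects is limited to one ortholog pair overexpressed in frogs, and this comparison will show which ending suits her protein.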